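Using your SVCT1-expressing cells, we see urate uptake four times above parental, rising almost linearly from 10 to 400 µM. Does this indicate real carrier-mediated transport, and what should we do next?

Probably, yes. SVCT1 carries urate with much lower affinity than ascorbate, so a nearly straight line up to 400 µM is plausible. However, a leak or another transporter that differs between the lines could look the same, so you still need to tie the signal to SVCT1.

I would start with one experiment in both lines, in triplicate, using 20 to 50 µM labelled urate at pH 7.4 and 37 °C:

- Replace NaCl with equimolar NMDG chloride or choline chloride, and swap out the other sodium salts too. SVCT1 needs sodium, so the excess over parental should largely disappear.
- Add 1 mM ascorbate in normal sodium buffer, which should strongly reduce the excess. Make it just before use and check the pH, since it oxidises quickly and the free acid can acidify the buffer.
- Take untreated wells at 1, 2, 5 and 10 minutes to find the linear period, since long incubations can hide saturation.

Sodium dependence together with ascorbate inhibition would be good evidence. You can then extend the curve to about 1.5 to 2 mM at an early time point, subtracting parental uptake at each concentration, on three separate days. Urate can precipitate up there, so use fresh, warm, pH-matched solutions and confirm that spinning does not lower their absorbance at 292 nm, read after dilution.

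If it won't stay dissolved, 1.5 mM is workable at pH 10 with 20 mM CAPS, which SVCT1 should tolerate for five minutes. First confirm that cells stay intact and net uptake of 10 µM urate matches that at pH 7.4, with equal sodium. If so, run the whole curve there and report the constants as pH 10 values, since both could shift. If the curve still barely bends, report the initial slope as Vmax/Km rather than forcing a Km.

If the sodium or ascorbate test fails, measure labelled ascorbate uptake to confirm that SVCT1 is active, and use labelled mannitol to check for leak or trapped buffer. Should doubt remain, knock down SVCT1 or compare a fresh transient transfection with empty vector, which separates the transporter from a quirk of the line.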